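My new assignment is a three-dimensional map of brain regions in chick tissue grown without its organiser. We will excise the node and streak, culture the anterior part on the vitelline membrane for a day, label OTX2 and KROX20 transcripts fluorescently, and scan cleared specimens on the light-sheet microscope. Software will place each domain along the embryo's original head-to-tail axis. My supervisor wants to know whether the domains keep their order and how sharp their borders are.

The usual approach is to leave the explant as cut, fence it loosely and trust the scan, but that risks mapping a brain that has turned itself around. Excision splits the neural plate. The halves fold independently, grow forwards, collide and protrude backwards into the open slot. OTX2 often ends up in patches behind KROX20 through movement alone. Better resolution would only record that displacement more precisely, so my effort belongs at the culture bench.

1. I will set up filter-paper cultures and note each stage. HH4-6 suits us, because younger explants may lack KROX20.
2. I will cut just ahead of the node and any emerging axial mesendoderm, back along both sides of the streak past the prospective neural plate, then diagonally outwards and backwards through the area opaca.
3. I will lift out the excised tissue and clear yolk and saline from the explant and surrounding membrane.
4. I will push the sides together with an eyelash knife until they touch along the midline.
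5. I will burn small spots in the membrane with a soldering iron at about 250°C, all around the explant and close to its edge. Extraembryonic tissue spreads, so a distant or partial barrier leaves room for expansion.
6. I will confirm contact, photograph the orientation and incubate for about 24 hours.

Steps 4 and 5 matter most, and should give a healed midline, OTX2 in front and sharper borders. They have only been tried together, and the support is example movies and stains. I will pilot a distance that keeps the slot shut without scorching, and film cultures if reversals persist.

CHORDIN gets its own channel so that I can analyse explants with node tissue separately. I will also scan tightly confined intact embryos and stage-matched explants that retain the node. Normal order in CHORDIN-negative specimens would show only that the node is dispensable for coarse patterning after excision.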